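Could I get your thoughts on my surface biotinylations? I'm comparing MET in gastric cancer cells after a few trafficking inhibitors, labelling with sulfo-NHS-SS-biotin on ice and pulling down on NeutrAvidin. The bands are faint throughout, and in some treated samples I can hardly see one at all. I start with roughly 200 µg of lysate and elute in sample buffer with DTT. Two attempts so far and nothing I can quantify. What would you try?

I'd increase to 0.5 to 1 mg of lysate with 50 µl of beads overnight at 4 °C, since faint controls suggest low recovery.

Next, suspect hydrolysed or quenched biotin. Dissolve it immediately before use at 0.5 mg/ml in PBS, pH 8, label well-washed cells for 30 minutes, then quench with 100 mM glycine. Keep reductants out of the lysis buffer, and elute with fresh 100 mM DTT.

Pilot untreated cells, blotting input, unbound fraction, eluate and reboiled beads to locate the loss. Strong transferrin receptor recovery would point towards MET abundance or detection.

The weakest treated samples may have really lost MET, so check their inputs for the mature 145 kDa band and shorten treatment if it falls. If recovery stays poor, switch to flow cytometry.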